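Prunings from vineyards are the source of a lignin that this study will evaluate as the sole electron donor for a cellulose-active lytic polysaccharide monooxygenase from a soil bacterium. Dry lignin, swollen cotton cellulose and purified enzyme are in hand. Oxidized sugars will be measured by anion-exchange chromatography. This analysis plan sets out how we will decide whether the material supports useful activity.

The primary outcome will be oxidized peak area above no-enzyme and no-donor blanks, from reactions made by combining dry, unwashed lignin with cellulose, buffer and enzyme simultaneously. Steeping the substrates first to release phenolics might seem advantageous, but a day's heating can cost yield despite retaining everything, and could make us reject a usable donor.

Reports are mixed and may not extend to bacterial enzymes. We will check with replicate steeped mixtures given identical enzyme exposure, and permit steeping only if their corrected area roughly matches or exceeds the primary outcome.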